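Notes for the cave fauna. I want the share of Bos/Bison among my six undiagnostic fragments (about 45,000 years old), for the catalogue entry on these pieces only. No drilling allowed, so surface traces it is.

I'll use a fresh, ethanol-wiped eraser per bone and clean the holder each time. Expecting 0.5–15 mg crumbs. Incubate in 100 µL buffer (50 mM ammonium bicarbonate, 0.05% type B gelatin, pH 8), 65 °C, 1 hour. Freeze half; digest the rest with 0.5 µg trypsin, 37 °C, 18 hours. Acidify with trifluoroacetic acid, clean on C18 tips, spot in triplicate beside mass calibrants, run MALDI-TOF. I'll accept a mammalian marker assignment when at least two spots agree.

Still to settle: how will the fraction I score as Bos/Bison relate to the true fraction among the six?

As written, I will probably score all or nearly all six as Bos/Bison, or as mixtures containing it, whatever the true fraction is.

Could outside collagen rival what comes off the bones? Fresh erasers and a clean holder should limit handling traces, but the buffer itself contains collagen. Type B gelatin is usually made from cattle hide or bone, and 0.05% in 100 µL puts 50 µg in every tube. My crumbs will be mostly eraser, yielding at a rough guess a few micrograms of ancient collagen or less. Trypsin will digest both, the C18 tips will retain both, and the cattle peptides will supply the very markers I am looking for. Agreement between spots won't help, since all three share one extract. Nor could I subtract a blank, because real Bos/Bison markers have the same masses.

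Before touching the bones, I'll make fresh 50 mM ammonium bicarbonate without gelatin, since even the frozen halves would otherwise be contaminated. I'll carry buffer-only and eraser-only blanks throughout and catalogue weak spectra as unidentified.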